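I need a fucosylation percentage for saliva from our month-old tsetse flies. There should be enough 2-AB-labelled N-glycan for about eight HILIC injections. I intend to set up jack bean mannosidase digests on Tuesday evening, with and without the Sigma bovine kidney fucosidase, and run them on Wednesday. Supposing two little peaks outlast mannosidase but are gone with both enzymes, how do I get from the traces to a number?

A quick sum of everything that vanished could put fucose-free glycans into my percentage. In this saliva, minor glycans capped with GlcNAc partly resist mannosidase and still disappear in the overnight double digest. The fucosidase probably brings a little β-N-acetylglucosaminidase with it. Whatever the cause, disappearance won't identify my two peaks.

So I must divide the sample before Tuesday. One extra portion gets Streptococcus pneumoniae glucosaminidase by itself, in a 10 μL reaction with 50 mM sodium acetate, at 37°C for 16 hours. I'll inject it next to an undigested portion. If either peak goes, it has a terminal GlcNAc.

That still leaves room for a fucose on the same glycan, so the portion I can least afford to skip is the undigested one for mass spectrometry. I'll see whether each composition needs a 146 Da fucose, alongside its hexoses and 203 Da GlcNAc residues.

My numerator will be the area of peaks with fucose in their composition, and my denominator the total glycan area, both from the undigested trace. Until their masses qualify them, the two little peaks stay out of the numerator.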